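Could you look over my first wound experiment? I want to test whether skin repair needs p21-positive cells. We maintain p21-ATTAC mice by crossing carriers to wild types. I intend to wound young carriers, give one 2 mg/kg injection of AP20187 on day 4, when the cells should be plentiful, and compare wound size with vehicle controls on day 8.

Change both the mice and the timing. Your carriers are heterozygous, and one copy probably provides too little caspase at that dose. Intercross them, identify the homozygous quarter by genomic qPCR, and use those for drug and vehicle groups.

Inject shortly before wounding. Stored mRNA yields p21 in as little as 90 minutes, and these cells matter most early. Compare area relative to baseline on days 1–3.

Experience varies between labs, so verify killing yourself by staining for p21 protein at 24 hours, scoring dermis apart from epidermis.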